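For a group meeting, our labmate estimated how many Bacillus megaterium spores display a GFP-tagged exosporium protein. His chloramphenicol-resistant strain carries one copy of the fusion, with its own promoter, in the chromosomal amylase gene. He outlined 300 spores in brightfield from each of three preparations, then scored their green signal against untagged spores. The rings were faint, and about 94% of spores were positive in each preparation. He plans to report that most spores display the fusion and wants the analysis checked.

His analysis is sound. Extra caution is needed when a fusion is expressed from a replicating plasmid, since many spores can then stay dark even though nearly all carry the resistance marker. His fusion is a single chromosomal copy, so that concern does not apply, and faint rings on most spores are what one would expect. He also counted labeling directly. He should go ahead and report each preparation's fluorescent fraction p with standard error sqrt(p(1 − p)/300), along with the agreement between preparations.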